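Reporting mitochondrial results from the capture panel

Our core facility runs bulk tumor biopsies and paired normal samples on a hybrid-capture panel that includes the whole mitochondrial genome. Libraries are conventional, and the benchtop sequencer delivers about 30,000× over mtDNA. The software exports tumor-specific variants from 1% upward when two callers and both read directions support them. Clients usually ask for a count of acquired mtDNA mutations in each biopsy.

Panel reads are produced by amplification, capture, sequencing and alignment, which can introduce the same mistake repeatedly at one site. Extra coverage just measures that mistake more precisely, and it can pass all the export filters.

1. Start with exported variants above 5% whose normal is below 1%, with two or more reads per direction. Low-level artifacts seldom reach this tier. Remove the unreliable positions 513–525 and 3105–3109.

2. Combine biopsies processed alike and graph substitutions by strand and neighboring bases, since single biopsies provide too few. Graph the control region alone because its bias is reversed.

3. Graph the 1–2%, 2–3% and 3–5% tiers individually so that good calls cannot hide bad ones. A glut near 1% suggests overcounting.

4. Look for T>G or other transversions displacing the usual heavy-strand C>T and light-strand T>C. Check every class, because artifacts differ between workflows and ours may have its own.

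5. Release counts above 5%, going lower only if every added tier mirrors the top one. Otherwise counts may be inflated severalfold.

6. Mark anomalous tiers as unresolved and offer error-corrected resequencing, because some of those variants may be real.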